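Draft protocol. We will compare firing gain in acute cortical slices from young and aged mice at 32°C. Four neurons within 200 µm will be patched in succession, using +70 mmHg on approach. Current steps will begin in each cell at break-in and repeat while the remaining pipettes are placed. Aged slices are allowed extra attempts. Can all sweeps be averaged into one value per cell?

Comments. Averaging assumes a steady state, yet these sweeps are collected while the tissue is being prodded. Cells react to manipulation, and the reaction is easily recorded as an intrinsic trait. Muscle precursors transfected in suspension, for example, form few fibres, possibly because detachment and the reagent stress them.

In cortical cultures, a pipette's approach and seal provoke a calcium wave that leaves responding neighbours more excitable for minutes, with input resistance unchanged. Slices and warm baths are untested. If they behave similarly, your averages will overstate firing, and extra attempts could masquerade as an effect of ageing. Average only sweeps taken after recovery from the latest seal, as follows.

1. In pilot pairs of each age, take a baseline from one rested cell, then follow its voltage as a second pipette approaches.
2. Repeat the steps two, five and ten minutes after sealing, examining slowly depolarising cells separately.
3. For the main experiment, place all four pipettes first, using the lowest workable pressure.
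4. Wait ten minutes after the last attempt, successful or not, or longer if the pilot requires it. Use the same delay for both ages.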